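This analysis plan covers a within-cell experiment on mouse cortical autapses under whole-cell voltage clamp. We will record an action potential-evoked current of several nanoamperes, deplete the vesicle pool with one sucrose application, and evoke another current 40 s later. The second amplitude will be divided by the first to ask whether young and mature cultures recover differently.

Reading this ratio as the fraction recovered could blame synapses for current lost at the electrode. Sucrose can itself raise access resistance, perhaps twofold on limited evidence, which reduces the driving force for the later response. We will therefore apply a −5 mV step 100 ms before each stimulus and calculate resistance as step size over peak capacitive current. Both values and their ratio will be reported by age. Uncorrected recovery will serve only as a relative comparison, after we confirm similar resistance changes and starting amplitudes across ages.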